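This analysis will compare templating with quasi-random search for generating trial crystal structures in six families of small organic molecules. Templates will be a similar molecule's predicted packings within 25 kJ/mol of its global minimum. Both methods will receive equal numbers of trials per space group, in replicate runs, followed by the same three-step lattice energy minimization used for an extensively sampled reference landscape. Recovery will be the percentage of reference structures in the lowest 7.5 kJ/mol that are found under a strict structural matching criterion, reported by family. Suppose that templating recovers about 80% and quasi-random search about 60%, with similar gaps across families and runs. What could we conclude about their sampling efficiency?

The step that could most directly distort your comparison is matching. A strict criterion can reject two slightly different versions of the same packing, and it would favour templating if those structures ended up better converged. However, both sets pass through the same three-step minimization as the reference, so structures in the same basin should finish at essentially the same geometry, whatever their origin. To explain the gap, matching would have to reject about a quarter of the reference minima that quasi-random search had really reached, while sparing templating. A few borderline cases are plausible, but such a one-sided loss across six families is not.

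The template cutoff also does something besides supplying starting points, since it selects packings already known to suit a similar molecule. That is the intended advantage, and the target's own structures are not being supplied. Equal trials per space group prevent templating from winning simply by favouring productive groups. The analogue's landscape does cost something to compute, though. This leaves recovery per trial unchanged, but could reduce or erase the saving in total computing time if you had to generate that landscape specially.

You could conclude that templating samples the low-energy reference structures more efficiently per trial in these families, recovering about 20 percentage points more, or a third more structures, at this budget. That supports using it when a similar molecule's landscape is available. It still misses about a fifth of the reference structures, and stating a speed-up factor would require curves of recovery against trial number.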